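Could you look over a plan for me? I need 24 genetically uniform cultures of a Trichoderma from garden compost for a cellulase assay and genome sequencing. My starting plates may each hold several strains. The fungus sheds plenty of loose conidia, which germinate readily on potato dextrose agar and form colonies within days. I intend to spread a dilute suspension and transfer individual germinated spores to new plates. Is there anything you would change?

Starting from one spore becomes costly with an organism like the clubroot pathogen, which must infect a living plant and can fail in most such attempts. There, all the spores from one washed host cell are the better first try. Your conidia grow readily on agar, so you have no infection hurdle to overcome. Spread them thinly, confirm under the microscope that each germling comes from one well-separated spore, and move it to its own plate. Subculture from the growing edge, and go ahead with your 24 single-spore cultures as planned.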